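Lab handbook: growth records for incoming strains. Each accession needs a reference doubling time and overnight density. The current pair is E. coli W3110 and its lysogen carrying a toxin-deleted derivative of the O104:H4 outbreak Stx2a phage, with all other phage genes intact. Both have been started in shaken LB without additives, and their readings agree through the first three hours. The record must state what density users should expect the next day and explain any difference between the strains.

1. Keep reading for 24 hours, because early agreement does not predict yield. Lysogens of the outbreak phage can crash early in stationary phase to roughly 10-30% of the parent's final OD, apparently through prophage induction without any inducer.

2. Treat this run as a pilot. The toxin-deleted version probably crashes too, but that is untested. Measure uninduced phage release alongside it, since Stx2a phages vary widely and 933W lysogens can release none detectable.

3. Record doubling time, peak OD, final OD, and 1 − final/peak. These separate biomass that was lost from biomass that never formed.

4. Run qPCR for a phage gene and a chromosomal reference on the exponential starter and final whole culture. Calculate ΔCt = Ct(phage) − Ct(reference), then fold increase = 2^(ΔCt starter − ΔCt final). A large increase with falling OD supports induction.

5. Repeat both measurements in minimal media before entering a metabolic explanation, because induction varies with the medium. Defects that do not track copy increases support a separate metabolic cost.

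6. Check survivors by colony PCR to confirm that they retain the prophage.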